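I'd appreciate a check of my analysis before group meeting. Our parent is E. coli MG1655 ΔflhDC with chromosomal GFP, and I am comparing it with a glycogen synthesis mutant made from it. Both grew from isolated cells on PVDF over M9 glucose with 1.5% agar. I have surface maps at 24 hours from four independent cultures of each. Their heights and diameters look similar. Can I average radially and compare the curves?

A quick verdict of "no phenotype" from height and diameter would miss any difference in curvature, so comparing the whole curves is the right plan.

Radial averaging becomes unreliable when flagellated cells move over the membrane, which hard agar does not prevent, and form skewed colonies. A motile parent would need *fliC* deleted first. Yours already lacks *flhDC*, the master regulator required to make flagella, and the mutant inherits that deletion. Removing *fliC* would add nothing, so proceed with the data you have.

Subtract the membrane plane from each map and locate the colony centre. After the routine look at outlines and directional profiles, average the outer surface height in concentric rings. Calculate local slope as the change in height divided by the change in radius between neighbouring rings. Combine colonies within each culture, then plot the four parent curves against the four mutant curves for both height and slope. Report differences that recur across cultures and stand clear of the variation among them.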